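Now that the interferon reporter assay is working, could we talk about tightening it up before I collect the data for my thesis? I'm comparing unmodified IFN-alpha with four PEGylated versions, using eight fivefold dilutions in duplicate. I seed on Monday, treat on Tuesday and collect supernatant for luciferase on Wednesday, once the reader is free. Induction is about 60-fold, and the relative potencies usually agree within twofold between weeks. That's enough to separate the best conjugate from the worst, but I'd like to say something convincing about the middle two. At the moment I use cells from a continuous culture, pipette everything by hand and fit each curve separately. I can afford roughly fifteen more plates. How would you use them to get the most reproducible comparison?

I'd spend most of the plates on independent repeats, with the middle two compared side by side.

1. Freeze one large batch of single-use cell aliquots to remove passage drift, and aliquot the proteins. Check that concentrations all refer to protein mass, since repeats won't fix a stock error.

2. Use two plates to validate the thawed cells and try eight threefold dilutions centered on each EC50. Fivefold steps leave few points on the slope.

3. Run two plates on each of six days, keeping one spare. Put IFN-alpha and the middle pair on both in duplicate, adding the best conjugate to one and the worst to the other, plus untreated controls.

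4. Make independent dilutions for each plate in medium containing serum or BSA, transfer at least 20 µL with fresh tips, and rotate sample positions.

5. Harvest at a fixed time after treatment, say 24 hours. Luciferase accumulates, so if PEGylation slows a conjugate's onset, its relative potency may rise with time. Check by also taking small 8-hour samples in three runs, making sure the early curves reach both plateaus. If the ratios shift, report each with its time. If the reader is busy, freezing supernatants usually works, but check recovery and treat every run alike.

6. Fit each plate's curves together with shared slope and plateaus, provided they look parallel. Average the middle pair's log potency ratio within each day, then calculate a 95% confidence interval across days.

That gives you a reasonable chance of resolving a 1.5-fold difference. If the interval includes a ratio of one, you can still state how similar they are at that harvest time.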